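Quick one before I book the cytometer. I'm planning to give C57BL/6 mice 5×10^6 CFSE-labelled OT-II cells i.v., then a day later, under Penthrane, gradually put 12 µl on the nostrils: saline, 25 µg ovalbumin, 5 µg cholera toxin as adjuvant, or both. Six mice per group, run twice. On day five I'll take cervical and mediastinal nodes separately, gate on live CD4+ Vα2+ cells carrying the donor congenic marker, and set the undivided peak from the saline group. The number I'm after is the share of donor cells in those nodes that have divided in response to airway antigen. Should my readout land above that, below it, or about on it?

CFSE halves with each division, so any donor cell clearly dimmer than the saline peak has divided. OT-II cells barely cycle in a normal, lymphocyte-replete host without their peptide, and your congenic marker keeps even very dim donor cells distinct from unlabelled host cells. A 12 µl dose given gradually stays mostly in the nose, which drains to the cervical nodes, with a smaller and more variable amount reaching the lung and mediastinal nodes.

Some will also be swallowed, so could cells primed in the gut inflate your count? Feeding ovalbumin generally takes milligram amounts to drive substantial OT-II division. Even your whole 25 µg dose is roughly forty times less than one milligram, and much of what is swallowed will be digested. Cholera toxin helps oral priming, but any small response would begin in Peyer's patches and mesenteric nodes, and few of those cells would reach your samples compared with the number dividing locally.

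Your readout should therefore land about on the number you want. Expect little division with saline or toxin alone, clear division with ovalbumin, and probably the most with both, especially in the cervical nodes. Report the CFSE-diluted percentage of live donor cells for each site, with the toxin-only group showing any bystander background. That percentage describes the cells present on day five, which is what you asked for, so go ahead and book the cytometer.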